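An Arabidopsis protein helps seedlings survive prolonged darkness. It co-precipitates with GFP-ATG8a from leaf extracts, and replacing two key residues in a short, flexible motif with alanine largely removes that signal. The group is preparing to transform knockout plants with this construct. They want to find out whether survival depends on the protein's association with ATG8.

Survival reflects every ATG8 the protein can use, whereas the blot reflects only ATG8a. At low occupancy, total binding is roughly proportional to the sum of each isoform's free concentration divided by its dissociation constant. Two alanines need not raise all those constants equally, perhaps because contacts beside the core remain. The sum can therefore stay large when one interaction disappears, and successful rescue would be ambiguous.

It follows that the group needs a stronger mutation and a measurement for every isoform. Alongside the substitutions, delete the core and its C-terminal flank, starting with −1 through +8, where the aromatic residue is 0. Spare folded regions and targeting signals. Test both mutants against the whole family, which has six members in humans and nine in Arabidopsis, including a GFP-only control.

Divide recovered protein by input and recovered bait, and compare with wild type. Call a normally expressed, correctly localized mutant deficient only when all wild-type interactions fall sharply. Transform plants with both. These boundaries come from one protein, so the pull-downs must establish whether they suit this plant motif.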